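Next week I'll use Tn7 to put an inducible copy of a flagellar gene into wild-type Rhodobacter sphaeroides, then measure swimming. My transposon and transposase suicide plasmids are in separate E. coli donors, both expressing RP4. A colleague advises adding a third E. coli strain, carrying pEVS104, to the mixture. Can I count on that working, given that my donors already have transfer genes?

Yes, that conjugal helper recovers integrants in wild-type R. sphaeroides, where the two donors alone can leave you with no colonies despite their transfer genes. This is established in one background and doesn't promise a particular yield, and the reason it works is still open. Use as much helper as transposon donor, at equal cell density, and verify colonies by junction PCR. If you get too few, express tnsABCD in the recipient beforehand from the curable plasmid pTNS++, which substantially beats triparental mating. Put the helper into next week's mating.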